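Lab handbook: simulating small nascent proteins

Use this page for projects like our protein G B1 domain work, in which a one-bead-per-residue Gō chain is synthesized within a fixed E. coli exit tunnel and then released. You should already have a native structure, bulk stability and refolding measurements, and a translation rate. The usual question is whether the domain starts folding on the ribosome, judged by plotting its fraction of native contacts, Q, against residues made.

Contacts recorded in a tunnel depend both on folding and on how far the chain has moved outward. When beads arrive faster than diffusion clears space, Q can rise, apparently through crowding. Fast growth therefore cannot be treated as giving a lower bound, even for domains that fold after release. Step 4 matters most.

1. Tune the contact energy to reproduce the measured folding free energy. Overly strong contacts can leave half-folded chains stuck inside.

2. Divide the simulated refolding time by the experimental one, and multiply by the real time per residue. This trial interval preserves relative rates in a model that may fold about 100,000 times faster than reality.

3. Release some chains and measure their escape time. This roughly indicates how slow transport is, so be wary of intervals far beneath it.

4. Run 30 to 50 independent trajectories at the trial interval and another set at ten times the interval. Overlay mean Q by length, with errors calculated across trajectories. Adopt the shortest interval that reproduces the slower curve. Redo this before every speedup, because an acceptable setting may lie close to a biased one.

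5. Lengthen the interval whenever quicker growth yields more contacts. Then count tunnel residues at matched lengths, pause elongation, and repeat without the ribosome. Higher occupancy, contacts that decay during the pause, and an excess that vanishes without walls would all support crowding.

6. Before interpreting low Q, strengthen contacts temporarily to create partial structure in the tunnel, then return to the calibrated value. If it melts promptly, instability explains the low Q better than a lack of time does.

Support for this effect is narrow and gives no general magnitude. Repeat step 4 if you change friction or geometry, as either probably shifts the threshold. None of this demonstrates crowding in real ribosomes.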